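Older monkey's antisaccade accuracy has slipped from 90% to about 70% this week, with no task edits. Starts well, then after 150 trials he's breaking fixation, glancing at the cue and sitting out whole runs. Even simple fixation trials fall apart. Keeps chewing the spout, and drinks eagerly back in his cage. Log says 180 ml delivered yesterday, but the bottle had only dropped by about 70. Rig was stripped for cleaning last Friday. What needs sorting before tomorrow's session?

Fix the reward line first. He seems to be getting only about 40% of what the log says, which would explain why he starts well, chews the spout and gives up. The log probably just counts valve openings.

Before touching anything, fire 100 rewards into a cup at the spout's usual height and weigh it (1 g is 1 ml). Then check these in order:

- Look for kinked or pinched tubing, trapped air or a blocked spout after Friday's reassembly. Reseat and flush until there are no bubbles.
- Check the bottle's vent and height. If flow fades but recovers when you loosen the cap, the vent is blocked.
- If flow is still low, clean the valve and check its orientation, or swap in a spare with fresh tubing.

Recalibrate, run a full session's worth of pulses to confirm that delivery holds up, and make sure he can reach the spout.

He has probably been short of fluid all week, so today weigh him, check hydration, top him up under your protocol and tell the vet. Correct his fluid records, and check any other animal using that rig.

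Leave the task unchanged tomorrow. He should recover within a few sessions, but if he doesn't with verified rewards, have the vet examine him, including his mouth.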